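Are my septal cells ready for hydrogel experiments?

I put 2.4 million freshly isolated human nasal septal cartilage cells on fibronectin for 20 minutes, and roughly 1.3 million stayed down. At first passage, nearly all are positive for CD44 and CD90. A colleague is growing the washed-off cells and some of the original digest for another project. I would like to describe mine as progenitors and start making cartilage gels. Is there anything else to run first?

Borrow both of your colleague's cultures. Around half of septal cells can attach, far exceeding articular rates or progenitor frequency, and culture raises those markers regardless of selection. Neither observation demonstrates enrichment.

At matched passage, compare all three for glycosaminoglycan and matrix staining after 21 days in alginate. Expect similar growth and markers, with no established matrix advantage over unsorted cells. Also test collagens I and II and three-lineage differentiation, since reports conflict on collagen and on unattached cells' multipotency. Labs' findings are mixed, so confirm yours in several donors.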